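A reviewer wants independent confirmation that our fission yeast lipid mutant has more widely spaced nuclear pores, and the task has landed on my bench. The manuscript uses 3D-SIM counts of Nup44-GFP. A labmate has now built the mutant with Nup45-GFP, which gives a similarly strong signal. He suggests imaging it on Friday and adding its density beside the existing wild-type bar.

That bar belongs to Nup44-GFP. Even a close partner of similar brightness may consistently yield fewer spots, falsely confirming our claim, or more, hiding a real effect. With so little known about these offsets, I have to measure this one. I'll make a Nup45-GFP wild type and establish its baseline beside the original over separate cultures. Each session will include stage-matched mutants and controls for both tags. I'll divide mutant densities by their own tag's control mean from that session, then show the reviewer whether the ratios agree.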